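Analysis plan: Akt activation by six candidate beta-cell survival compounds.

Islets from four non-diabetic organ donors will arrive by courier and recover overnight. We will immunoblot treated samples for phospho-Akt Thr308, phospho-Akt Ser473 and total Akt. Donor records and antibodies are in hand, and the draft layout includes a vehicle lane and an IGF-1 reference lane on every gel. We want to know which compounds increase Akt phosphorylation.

The positive control will be IGF-1 combined with MSDC-0160. Shipped human islets are often resistant to IGF-1 even without donor diabetes, partly because persistent mTOR/S6K1 activity inhibits IRS proteins. Ligand alone could therefore leave the reference lane at baseline, whereas damping mTOR can reconnect the receptor to Akt.

We will treat 150 islets per condition for 90 minutes at 37°C in serum-containing medium with vehicle, 100 ng/mL IGF-1, MSDC-0160, or both. A pilot at 10, 20 and 50 µM will identify the lowest sensitizer dose that clearly raises both sites alongside IGF-1.

For each donor and site, the response will be (phospho-Akt/total Akt) divided by the same ratio in vehicle. In resistant islets, the combination should exceed vehicle and IGF-1 alone, while phospho-S6/total S6 falls. Every candidate will be tested with and without IGF-1, because a sensitizer may appear inactive by itself.

Evidence for this rescue is limited and laboratories disagree, so the pilot will also include a brief IGF-1 pulse after starvation. If ligand alone proves reproducible, we will omit MSDC-0160.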